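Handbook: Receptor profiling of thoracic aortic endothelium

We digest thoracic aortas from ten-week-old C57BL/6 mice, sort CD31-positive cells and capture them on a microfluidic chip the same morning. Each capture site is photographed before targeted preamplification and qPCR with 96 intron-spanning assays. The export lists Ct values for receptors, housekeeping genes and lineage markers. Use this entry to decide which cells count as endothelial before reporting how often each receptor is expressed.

1. Run aortic smooth muscle cells alongside your candidates. Every endothelial cell may carry trace Myh11 after preamplification, so demanding its absence can discard them all. The reference shows what full expression looks like.
2. Keep visually confirmed single cells expressing Gapdh and Hprt, to exclude failed captures.
3. Plot Myh11 Ct for both groups. Widespread weak signal needs a threshold, whereas a few cells at muscle strength suggest contaminants or doublets.
4. Start with cutoff = (candidate median Ct + muscle median Ct)/2, provided it falls in a clear gap. Keep Cdh5-positive cells with higher Myh11 Ct or no signal, and flag overlapping cells.
5. Confirm that retained cells generally express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or absent. Strong expression of both pairs suggests a doublet.
6. Exclude Ptprc-positive cells outright, since that marker lacks widespread background.
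7. Count losses per marker and shift the cutoff by one or two cycles to test stability. Evidence for the Myh11 background is thin, so let your own plot justify the threshold.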